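A mixture that hasn't been stabilised continues to react between steps. In broad metabolite surveys, the cellular cofactor NADP can appear to increase when it has decreased, probably because its forms break down and interconvert during handling. Analysing the extract more carefully afterwards cannot restore its original composition.

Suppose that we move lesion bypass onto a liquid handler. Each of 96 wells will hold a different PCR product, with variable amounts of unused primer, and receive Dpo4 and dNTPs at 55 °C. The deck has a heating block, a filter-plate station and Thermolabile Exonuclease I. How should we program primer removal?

Each cooling well is an unstabilised extract. Its primers can pair and be extended by Dpo4 into dimers, which later digestion won't undo. Dispensing delays may worsen this, leaving some wells less pure than others.

Exonuclease cannot be trusted to get there first, so direct addition is reserved for samples without detectable primers. For mixed plates:

1. Immediately after bypass, remove polymerase and dNTPs on a silica purification plate.
2. Add ThermoPol buffer to 1X and 0.5 µl of exonuclease per 100 µl.
3. Incubate for 4 minutes at 37 °C, chill while the block heats, then give 1 minute at 80 °C.
4. Repurify, and validate the automated version by checking the first and last wells on gels for new short bands.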